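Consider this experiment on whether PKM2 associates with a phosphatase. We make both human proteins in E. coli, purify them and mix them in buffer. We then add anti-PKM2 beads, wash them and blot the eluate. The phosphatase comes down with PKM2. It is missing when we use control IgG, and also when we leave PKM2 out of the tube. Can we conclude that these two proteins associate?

Yes, we can. With a mammalian lysate, I would hesitate, because an antibody that looks selective on a Western blot can still precipitate native PKM1 and its partners. There we would blot for PKM1 and repeat the pulldown in PKM2-knockout cells. But look at what went into this tube. The proteins were purified from bacteria, so there is no PKM1 to capture. The ordinary controls are sufficient, and they are clean. We report that PKM2 associates with the phosphatase in vitro under these conditions.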